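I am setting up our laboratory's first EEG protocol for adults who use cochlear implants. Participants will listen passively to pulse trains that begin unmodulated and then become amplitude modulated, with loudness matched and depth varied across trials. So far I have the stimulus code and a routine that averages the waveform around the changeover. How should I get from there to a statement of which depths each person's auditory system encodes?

Make the 40-Hz steady-state response during the modulation your primary outcome. The changeover waveform usually disappears below full depth even when modulation is still encoded, and fitting a curve to it yields inflated or indeterminate thresholds. The sustained response often survives at shallower depths, but you must show that it is neural.

1. Modulate at 40 Hz and sample fast enough for each pulse's artifact to end before the next pulse. A rate of 262 kHz suits monopolar stimulation at 900 pulses per second.

2. Analyze the mastoid opposite the implant, referenced to Cz. Before any filtering, interpolate linearly from about 100 µs before each pulse onset to 900 µs after, adjusting for other pulse rates.

3. In everyone, record about five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. Regress unwrapped phase lag in degrees on frequency. Slope/360 is latency in seconds, with 30–50 ms indicating neural activity and near zero indicating artifact. Phase should also agree across depths without sticking at 0° or 180°. Report contaminated participants as unmeasurable.

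4. Cut about 200 two-second modulated segments per depth, each containing whole cycles. Drop the 5% with the largest peak-to-peak amplitudes, and compute the complex 40-Hz Fourier coefficient of the remaining N segments.

5. From the mean m and covariance S of the real and imaginary parts, calculate T² = N·mᵀS⁻¹m. Test F = (N−2)T²/[2(N−1)] on 2 and N−2 degrees of freedom at p < 0.05, and confirm that random halves agree.

6. Give the shallowest significant depth as an upper bound on encoding threshold, together with the noise, SD/√N. Flag failures at deeper modulations. Do not extrapolate from amplitude, which grows little with depth.

A missing response does not prove missing encoding. Evidence is limited to adults, one manufacturer, one apical electrode and depths of at least 25%. Collect behavioral thresholds yourself before making claims about perception.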